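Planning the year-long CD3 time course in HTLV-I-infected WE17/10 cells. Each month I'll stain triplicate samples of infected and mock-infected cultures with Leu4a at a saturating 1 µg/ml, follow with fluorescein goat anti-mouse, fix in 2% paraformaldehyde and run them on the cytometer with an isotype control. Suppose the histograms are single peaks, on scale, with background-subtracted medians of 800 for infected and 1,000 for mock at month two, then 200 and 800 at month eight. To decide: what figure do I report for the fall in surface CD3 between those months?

Indirect CD3 staining was developed on ordinary blood lymphocytes. Using it quantitatively assumes that fluorescence is proportional to accessible antigen, that nonspecific binding can be subtracted, and that a median represents the population. WE17/10 is a T cell line grown in suspension, so no detachment step threatens the epitope. The primary antibody is saturating, fixation follows staining, and the peaks are single and on scale. Extra nonspecific binding by infected cells is covered by subtracting each culture's own isotype background.

The method does not guarantee that fluorescence units remain constant for six months. Laser output, detector settings and the secondary antibody can all change, and prolonged culture can itself alter CD3. The mock signal has indeed fallen by 20%, so the raw infected decline from 800 to 200, or 75%, cannot all be assigned to infection. These data do not separate technical drift from a shared biological change, but dividing by the same-day mock removes either, provided that it acts proportionally on both cultures.

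Infected cells may also change size, which would separate CD3 per cell from CD3 per unit of membrane. Explaining the whole decline that way would require about a threefold loss of surface area relative to mock, which is implausible for viable cells, particularly as HTLV-I-infected cells tend, if anything, to enlarge. The measurement remains valid as CD3 per cell.

Infected cells stand at 800/1,000, or 80% of mock, at month two and at 200/800, or 25% of mock, at month eight. The proportional fall is 1 − (0.25/0.80), which is 68.75%. The figure to report is therefore a fall of about 69% in mock-normalised surface CD3, from 80% to 25% of the matched control. The same change can be expressed as 55 percentage points, provided it is labelled that way.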